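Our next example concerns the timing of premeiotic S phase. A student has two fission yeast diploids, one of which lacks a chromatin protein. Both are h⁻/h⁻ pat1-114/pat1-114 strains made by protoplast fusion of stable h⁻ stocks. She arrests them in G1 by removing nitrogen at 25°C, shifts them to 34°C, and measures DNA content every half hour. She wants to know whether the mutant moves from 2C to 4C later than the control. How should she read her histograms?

You would worry about a mixed population if these were ordinary h⁺/h⁻ diploids, selected by ade6 complementation and induced by starvation alone. There, cells that express one mating type or that mate distort the peaks. But look at her genotype. Heat inactivates Pat1 and drives meiosis without mating-type control, and her cells have no partners to mate with. She can keep her strains, gate on single cells, plot the 4C fraction against time, and compare replicate cultures as usual. A reproducible lag means that the mutant replicates late in Pat1-induced meiosis.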